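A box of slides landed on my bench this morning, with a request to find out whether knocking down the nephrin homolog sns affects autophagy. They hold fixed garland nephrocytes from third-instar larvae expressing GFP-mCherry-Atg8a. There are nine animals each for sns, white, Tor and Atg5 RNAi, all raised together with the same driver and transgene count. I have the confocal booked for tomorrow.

My instinct is to tally red vesicles, but that habit comes from fat body. Garland cells seem to chew through the reporter before sizeable labeled structures can collect, and what stays red is too patchy to interpret. I could end up calling the busiest cells inactive. What I need is how much GFP remains in the whole cell, with less remaining meaning more autophagy.

I will start with the Tor and Atg5 slides, which should be dimmer and brighter than white RNAi, respectively. Other groups have had mixed results, so if that order fails, I will not trust the readout. Those slides will also let me lock settings that avoid both saturation and loss of faint cells.

Next I will circle each larva's three brightest representative cells at mid-depth, subtract background from their mean GFP, and average them. Dividing by the white RNAi group mean gives nine replicate values per genotype.

If sns lands below one, I will report a probable increase in autophagy, then check cell size and plain GFP and arrange electron microscopy.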